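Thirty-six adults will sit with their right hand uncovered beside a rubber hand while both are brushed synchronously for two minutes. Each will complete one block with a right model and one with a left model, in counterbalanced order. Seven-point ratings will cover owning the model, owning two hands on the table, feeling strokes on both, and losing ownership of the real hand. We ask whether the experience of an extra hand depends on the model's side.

We will test the effect of side on ownership ratings alone, keeping dual touch as a separate, secondary outcome. A wrong-sided model can feel less like one's own while strokes are still felt on both hands. Averaging the two would dilute the difference and could cost about half our power.

The primary item will be "The rubber hand felt like my hand," because participants could reject "two right hands" on wording alone. We will calculate each person's right-model minus left-model difference, D, and report its mean, its 95% confidence interval and t = mean(D)/[SD(D)/√n]. Owning two hands and disowning the real hand will each be reported separately.

We predict lower ownership with the left model and little change in dual touch. High touch ratings there will not count as ownership or as a failed control.

To assess dissociation, we will test each person's ownership difference minus their touch difference against zero. Because evidence for preserved touch is limited, we will call it effectively unchanged only if it passes an equivalence test with our preset bounds of ±0.5 points.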